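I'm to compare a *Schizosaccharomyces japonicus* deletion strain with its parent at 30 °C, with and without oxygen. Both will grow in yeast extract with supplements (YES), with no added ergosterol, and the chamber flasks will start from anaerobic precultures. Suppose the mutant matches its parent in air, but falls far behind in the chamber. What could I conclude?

I'd be blaming a gene while trusting the medium. If a medium supports growth in only some laboratories, a struggling culture may say more about the setup than the strain. This yeast has such a case: it can grow anaerobically in Edinburgh Minimal Medium (EMM) at 37 °C, but laboratories disagree for unknown reasons. With EMM, I'd need a pilot in our chamber first.

None of my flasks contains EMM, though. YES is tested for anaerobic growth without ergosterol or Tween 80, and would itself be that pilot's positive control. I'll run the comparison as written, and read such a result as an anaerobic growth defect of the deletion strain.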